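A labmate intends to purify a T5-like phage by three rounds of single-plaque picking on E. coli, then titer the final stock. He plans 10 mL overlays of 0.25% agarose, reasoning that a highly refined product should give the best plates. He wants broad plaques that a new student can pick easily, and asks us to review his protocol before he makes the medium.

The detail that stands out is agarose at 0.25%. In this range it gives his kind of phage plaques half as wide as agar does, or smaller, and counts about a third lower. The leading explanation is that agarose makes a stronger gel that restricts phage movement, while a less likely one is that agar supplies charged polysaccharides or minerals that aid attachment or spread.

Ordinary 0.5-0.75% top agar would be no rescue. It also gives small plaques, and its titers are two- to fourfold below those in 0.3% agar.

He should make the overlay with 3 g of agar per liter of LB. For each plate, he should add 100 μL of phage dilution and 200 μL of host to 10 mL at 47 °C, then pour over 1.5% agar. The plates need 30 minutes at 20 °C and a night at 37 °C. Dropping to 0.2% roughly doubles plaque width with similar counts, but setting takes longer. We recommend 0.2% agar for the picking rounds and 0.3% agar for the final titer.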